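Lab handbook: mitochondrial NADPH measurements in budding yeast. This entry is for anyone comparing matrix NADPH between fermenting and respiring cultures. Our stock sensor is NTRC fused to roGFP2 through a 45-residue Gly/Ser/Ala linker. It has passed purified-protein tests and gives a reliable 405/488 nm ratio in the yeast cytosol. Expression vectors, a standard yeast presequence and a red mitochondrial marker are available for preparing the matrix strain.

1. Shorten the linker to 30 residues when adding the presequence. The stock length can prevent organelle accumulation despite working in the cytosol, and shortening preserves the NADPH response.

2. Build the 45-residue version with the same presequence, so that only the linker differs. Leave stronger presequences and new linker compositions until later, because they are untested remedies.

3. Image both against the red marker, because the limited evidence comes from human and plant cells.

4. Keep a variant that localizes and responds to NADPH, since matrix measurements require both.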